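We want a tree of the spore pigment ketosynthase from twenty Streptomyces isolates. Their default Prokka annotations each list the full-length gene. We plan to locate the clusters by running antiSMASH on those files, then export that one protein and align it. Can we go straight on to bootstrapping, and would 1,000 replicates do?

You are working from a filtered gene list, and rigid filters drop atypical true cases. Requiring prion protein to shrink after digestion, for instance, misses contamination on steel, where attachment possibly shields it from cutting.

Prokka's filter removes coding sequences overlapping a predicted RNA, even a doubtful antisense tRNA, so comparisons of gene content should start antiSMASH from unannotated DNA. But an omission can mislead you only if your analysis uses the omitted gene. A neighbour might well be missing, yet the one protein you need is present in all twenty files, and the alignment would be unchanged.

Use your existing annotations, align the ketosynthases and run the 1,000 replicates.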